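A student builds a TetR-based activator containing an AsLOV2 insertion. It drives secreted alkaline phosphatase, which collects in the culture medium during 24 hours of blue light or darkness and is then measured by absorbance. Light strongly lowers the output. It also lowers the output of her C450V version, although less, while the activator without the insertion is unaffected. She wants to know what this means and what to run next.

**Why does C450V respond?** Residual switching is likelier than phototoxicity. With day-long illumination, C450V and the lit mimic I532E/A536E can still switch about 20-fold in a strong switch.

**What should she build?** She should make Q513L, which disrupts the relay from flavin to the Jα helix and can abolish the response.

**How should she verify it?** Findings vary among labs, so she should test it for the full 24 hours. She needs (dark − background)/(light − background) near one, with dark output like the parent's to exclude a dead protein.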